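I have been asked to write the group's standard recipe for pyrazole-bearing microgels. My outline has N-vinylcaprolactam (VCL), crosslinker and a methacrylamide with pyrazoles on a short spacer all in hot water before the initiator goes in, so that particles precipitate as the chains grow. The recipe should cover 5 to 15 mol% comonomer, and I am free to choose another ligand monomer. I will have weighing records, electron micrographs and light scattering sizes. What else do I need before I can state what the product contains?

I need an analysis of the particles themselves. When these short-spacer methacrylamides are polymerized with VCL in a single aqueous charge, the particles carry more comonomer than the feed, reaching about double. At 15 mol%, the worst cases contain no VCL and do not shrink on warming. Even those are uniform spheres, so good micrographs would tell me little.

Comparing hydrodynamic radii at 20 and 50 °C gives me a quick screen, since no change points to missing VCL. Partly enriched particles still shrink, however, so the deciding measurement will be proton NMR on my highest loading.

First, I will dialyze and dry a sample and record its mass, m, in grams. I will take its spectrum in deuterated chloroform with a known amount of benzyl benzoate as an internal standard.

Next, I will look for poly(VCL) signals, whose absence means VCL was left out, and integrate a comonomer peak that is clear of all others. With I for an integral and H for its proton count, the moles of comonomer are n = n_standard × (I/H)/(I_standard/H_standard).

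Finally, ignoring crosslinker, I will get the moles of VCL from v = (m − nM)/139.2, where M is the comonomer's molar mass. The fraction to compare with the feed is n/(n + v).

If they agree, the outline stands. If the particles are enriched, anyone tied to this monomer could add it 3 minutes after initiation, accepting larger particles, or lower the feed toward 5 mol%. Both leave some excess, so they would have to measure again and quote that result.

I have a free choice, so if I find enrichment I will write the recipe around BPMA-L, a long-spacer bis(pyrazolyl) methacrylate that enters VCL microgels at its feed fraction from 5 to 15 mol%.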